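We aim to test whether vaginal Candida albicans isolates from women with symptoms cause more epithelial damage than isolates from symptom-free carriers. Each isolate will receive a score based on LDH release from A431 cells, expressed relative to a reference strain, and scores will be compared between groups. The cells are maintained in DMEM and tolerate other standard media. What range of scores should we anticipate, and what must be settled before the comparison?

The natural first choice is to infect in DMEM and accept every plate on which the reference works. That could leave both groups at background and conceal a real difference. Vaginal isolates can form hyphae poorly in shaken, serum-free DMEM, unlike the reference, although most filament in buffered RPMI-1640.

Our provisional conditions will be confluent, overnight-starved cells exposed for 24 hours to one yeast per 100 cells in serum-free, phenol red-free RPMI. Scores will equal (isolate − uninfected)/(reference − uninfected). We expect most to lie between roughly a tenth and a third, and will not interpret fine rankings.

Because better damage detection in RPMI has not been established, six isolates spanning both groups will first be tested with the reference in both media, at 1:100 and a higher dose. Each medium will have uninfected and full-lysis controls, with microscopy at 4 and 24 hours.

Damage seen only in RPMI will confirm that choice. DMEM will qualify at a dose giving clear, similarly ranked signals and an unsaturated reference. If only the reference registers in either medium, we will extend the infection and postpone the group comparison until isolate damage is measurable.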